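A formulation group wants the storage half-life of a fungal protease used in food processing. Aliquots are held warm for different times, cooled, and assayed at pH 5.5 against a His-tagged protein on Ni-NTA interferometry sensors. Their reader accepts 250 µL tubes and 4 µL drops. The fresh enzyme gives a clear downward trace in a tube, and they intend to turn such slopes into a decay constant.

Signal falls whenever mass leaves the sensor, so the observed rate is r = v + kS. Here v is cleavage, S is the loaded signal, and k describes net loss of intact substrate.

For first-order inactivation over storage time T, r(T) = v₀exp(−λT) + kS. In a tube at pH 5.5, k is a few percent per minute. This puts a floor under r, flattens the logarithmic plot and exaggerates the half-life.

In a 4 µL drop, k is effectively zero, probably because released tags rebind. The procedure follows from this. Load equally, wash for 60 seconds in a tube, and wash for 30 seconds in a fresh drop until level. Replace that drop with enzyme, diluted into its proportional range, and fit about seconds 2 to 10.

Subtract any drop blank to obtain v. Subtracting the tube's kS would overcorrect. Plot ln v against T, take λ as the negative slope, and calculate the half-life as ln 2/λ.

Because evidence for negligible k is sparse, verify it with inactive enzyme in your buffer.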